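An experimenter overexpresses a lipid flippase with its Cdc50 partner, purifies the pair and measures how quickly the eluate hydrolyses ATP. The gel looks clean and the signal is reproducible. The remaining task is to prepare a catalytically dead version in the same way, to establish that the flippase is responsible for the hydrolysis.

Measured hydrolysis equals the amount of complex times its turnover, plus contaminant activity. A lower signal therefore implicates the flippase only if amount and contamination stay comparable.

Replacing the phosphorylated aspartate can slash expression of both subunits, depleting the complex and anything bound to it. D560N does this to Drs2p–Cdc50p in yeast. Choose instead the actuator domain's glutamate-to-glutamine dephosphorylation mutant, E342Q in Drs2p, which stops turnover while preserving yield.

Other pumps may differ, so check in a pilot that mutant yield per litre divided by wild-type yield is near one for both subunits.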